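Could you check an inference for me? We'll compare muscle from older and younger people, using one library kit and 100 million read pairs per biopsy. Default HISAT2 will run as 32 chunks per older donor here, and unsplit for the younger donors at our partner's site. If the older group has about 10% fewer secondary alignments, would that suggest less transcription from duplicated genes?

Your groups differ in how the computation is partitioned as well as in age. Any tool that builds up knowledge during a run can answer differently when given only a fraction of the data.

HISAT2 builds up a list of junctions, and each of your chunks will have its own. Those shorter lists probably conceal alternative placements. At 32 chunks, expect roughly a tenth fewer secondary alignments from processing alone, which you would be attributing to ageing.

Splitting passes some multimapped reads off as unique, so that result wouldn't support your inference. Agree on one arrangement for both sites, either unsplit or a few multithreaded processes per sample. To size the artefact, align one biopsy both whole and in 32 chunks, and compare unique reads and secondary alignments. Interpret only the age difference that remains once chunking matches.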